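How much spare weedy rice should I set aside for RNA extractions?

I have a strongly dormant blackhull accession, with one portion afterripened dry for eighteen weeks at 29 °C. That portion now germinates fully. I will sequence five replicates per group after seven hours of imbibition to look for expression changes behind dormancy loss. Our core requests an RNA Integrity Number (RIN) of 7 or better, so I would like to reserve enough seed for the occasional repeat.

The standard practice is to repeat each extraction until it passes, but that assumes low scores are handling accidents. Here the storage itself can lower RIN by about two units, despite full germination. With dormant seeds at 8 to 9, all five afterripened replicates could sit between 6 and 7 however often you extract. Soaking a little longer is unlikely to help.

Spend your spare seed on a paired pilot, since this estimate is not established across accessions. If the afterripened values are consistently lower and the dormant ones are good, ask the core to accept about 6 and use one suitable library protocol for all ten samples. Save repeats for degraded controls, erratic scores or values well below 6.

Use the remaining seed for several days of imbibition at a temperature that blocks germination. Because RIN follows dormancy status, statistical correction may strip out real signal, whereas a second low-RIN group gives you a check. Similar expressed gene counts and top transcripts, with only one low-RIN group clustering far away, argue against a general degradation artefact.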